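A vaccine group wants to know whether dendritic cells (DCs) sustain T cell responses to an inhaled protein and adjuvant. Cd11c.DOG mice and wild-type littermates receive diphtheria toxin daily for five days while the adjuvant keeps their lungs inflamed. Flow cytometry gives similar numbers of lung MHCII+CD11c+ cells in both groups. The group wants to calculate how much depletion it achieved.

Dosing continued during inflammation, when CD64+ inflammatory DCs can climb above control numbers. A gate sums its subsets, so:

Change in total = conventional change + inflammatory change + remainder change.

If inflammatory gains match conventional losses, the total stays flat despite effective depletion. The CD11b+ gate mixes both kinds too.

Therefore, count XCR1+ cDC1s and CD26-high Mgl2+ cDC2s separately, calculating 1 − (mean transgenic count / mean wild-type count) for each. Evidence for this offset comes from one lung allergy model, so check whether your CD26-low CD64+ DCs actually rose.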